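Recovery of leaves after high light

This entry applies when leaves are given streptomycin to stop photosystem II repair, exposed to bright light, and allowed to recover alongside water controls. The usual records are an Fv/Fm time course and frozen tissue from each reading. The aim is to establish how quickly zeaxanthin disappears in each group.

Zeaxanthin accumulates in bright light and is removed afterwards by zeaxanthin epoxidase. Although this enzyme is nuclear-encoded, streptomycin slows the conversion in leaves, even after mild stress that leaves Fv/Fm matching the controls.

1. Analyse pigments by HPLC in both groups, whatever the fluorescence shows. This matters most, because Fv/Fm can miss the delay.
2. Sample before exposure, at its end, and through four hours of recovery (16 after severe stress), so that formation and removal can be distinguished.
3. Keep recovery light at 10–20 µmol photons m⁻² s⁻¹, because full epoxidase activity needs light.
4. Read Fv/Fm after five dark minutes and freeze that tissue, so that the measurements are paired.
5. Express zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) as 100 × (Z + 0.5A)/(V + A + Z). A slower decline from a similar peak points to reduced epoxidation.
6. Replicate enough to resolve about ten percentage points. The mild-stress effect is modest and the evidence limited, so run a pilot.

The action appears indirect, and its link to blocked repair remains a hypothesis.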